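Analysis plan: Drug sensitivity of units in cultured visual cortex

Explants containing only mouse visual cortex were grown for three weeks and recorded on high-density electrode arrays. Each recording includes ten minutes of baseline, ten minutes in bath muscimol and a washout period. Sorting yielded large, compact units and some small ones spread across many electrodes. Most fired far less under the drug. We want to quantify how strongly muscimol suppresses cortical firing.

Treating suppressed units as cortical is unsafe when a recording also contains active thalamocortical axons. In an intact animal, those axons can lose around 80% of their firing under cortical muscimol. They must then be recognized by residual spikes beside silenced cells and a slow, widespread second waveform peak, with thalamic silencing as confirmation. Evidence for that drop is mixed, and anyone working in vivo should check it against confirmed axons.

These explants have grown for three weeks without a thalamus, so severed thalamic fibers have long since degenerated. Every neuronal unit is cortical, including any small, extended axonal signals. We will therefore use the standard analysis.

After routine quality control and removal of duplicate units, we will calculate percent suppression as 100 × (1 − drug rate / baseline rate). We will summarize units within each explant, then report the mean and confidence interval across explants. Washout will distinguish reversible inhibition from declining tissue health. Units that continue firing will remain in the analysis as incompletely suppressed cortical units.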